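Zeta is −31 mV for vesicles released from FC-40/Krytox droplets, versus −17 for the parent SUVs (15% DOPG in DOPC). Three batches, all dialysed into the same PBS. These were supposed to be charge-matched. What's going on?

My best bet is DOPG enrichment. Fusion and release can retain DOPC only about a third as well as DOPG, probably because it partitions into the oil, so your PG fraction may have more than doubled. A 14 mV shift across three batches is unlikely to be noise.

Next likeliest are anionic Krytox in the membranes, which dialysis won't remove, and surfactant-coated oil nanodroplets. A size difference can also shift the calculated zeta, but in PBS it shouldn't explain this much.

First measure the PG to PC ratio in both samples by LC-MS with internal standards. If it's unchanged, run lipid-free buffer through the whole process, alongside vesicles made at two or three lower Krytox concentrations. Substantial scattering in the blank points to nanodroplets. A clean blank, with zeta approaching −17 mV as Krytox falls, suggests membrane carryover, provided sizing rules out unfused SUVs. Fluorine NMR can confirm residue. Use the lowest Krytox level that still gives efficient fusion, collect well clear of the interface, and spin briefly at low speed to remove dense oil.

If PG is enriched, divide each target fraction by that lipid's relative retention and rescale to 100%. One-third DOPC retention means starting near 5.5% DOPG. Retention may vary with composition, so try 4, 6 and 9%, rechecking composition, zeta and yield. Alternatively, raise DOPG in the SUVs, trying 25, 30 and 40%. Matching zeta alone can leave different surface chemistry, so for a size comparison, the better control is released vesicles extruded down to SUV size, with zeta rechecked afterwards.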